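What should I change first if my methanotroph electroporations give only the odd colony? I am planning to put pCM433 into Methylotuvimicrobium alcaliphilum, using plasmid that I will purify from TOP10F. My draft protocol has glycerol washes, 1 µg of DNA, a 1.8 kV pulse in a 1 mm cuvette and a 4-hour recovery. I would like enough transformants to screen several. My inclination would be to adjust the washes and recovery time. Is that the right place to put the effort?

Colony counts in M. alcaliphilum depend both on which E. coli strain made the plasmid and on how the recipient cells are handled. The first becomes a problem with hosts such as Dcm⁻ C2523 or Dam⁻ Dcm⁻ GM272. A plasmid that works from TOP10F gives no colonies from those strains, most plausibly owing to the methylation they lack. Your DNA will already come from TOP10F, so you have the host that works, and adjusting the electroporation conditions is the right response.

Your draft has two things to improve. Washing in water instead of glycerol raises the yield, and so does extending recovery to 12 hours. I would make both changes at once.

1. Purify pCM433 from TOP10F as planned. Measure its concentration, and keep the preparation low in salt so that the pulse does not arc.
2. Harvest the recipient cells and wash them in autoclaved Milli-Q water. Remove the supernatant thoroughly each time, since the growth medium is salty.
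3. Mix the concentrated cells with 1 µg of plasmid. Set aside a second aliquot with no DNA.
4. Pulse each at 1.8 kV in a 1 mm cuvette. Those settings need no change.
5. Transfer the cells promptly to growth medium without antibiotic, supply their usual carbon source, and let them recover for 12 hours. An evening pulse makes this convenient.
6. Spin down each recovery culture and spread all of it on selective plates.
7. Check that the no-DNA plates are clear, then restreak candidates and confirm them by PCR.

Keep your expectations modest. Tens of colonies per microgram is about as good as this organism gets, so a sparse plate does not by itself mean that the DNA is faulty. If you need more clones, do several pulses in parallel.

Stay with your TOP10F preparation, and rewrite the protocol with water washes and a 12-hour recovery.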